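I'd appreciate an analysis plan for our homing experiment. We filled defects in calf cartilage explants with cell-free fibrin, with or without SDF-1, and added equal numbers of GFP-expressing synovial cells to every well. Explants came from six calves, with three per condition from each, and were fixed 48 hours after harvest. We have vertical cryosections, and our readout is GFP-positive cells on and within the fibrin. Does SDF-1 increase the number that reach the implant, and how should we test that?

A direct comparison of counts will answer this.

Implant counts become hard to interpret when they include resident chondrocytes from cartilage cultured for weeks. The articular surface can wear away and apparently release cells, flattering whichever group deteriorates most. In that setting, erosion should be scored alongside every count. You are counting only labeled cells that you supplied in equal numbers, and a chondrocyte leaving the explant cannot enter that total. Two days also leaves little time for gradual shedding. You need no erosion adjustment.

1. Code the slides so that the person counting cannot tell the treatments apart. Decide beforehand how to handle folded sections and missing gels.

2. Select the same number of sections from each explant at fixed positions through the defect, spaced to avoid counting a cell twice.

3. Use identical imaging settings throughout. Set the GFP threshold on material without labeled cells, because cartilage can autofluoresce.

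4. Count GFP-positive cells that contain a nucleus. Express surface cells per length of fibrin edge and interior cells per area, keeping the two separate. Choose your primary measure before decoding.

5. Average the sections to get one value per explant, then average the three explants for each calf and condition.

6. Subtract control from SDF-1 for each calf. Plot all six differences and report their mean with a 95% confidence interval. For roughly normal differences, this is the mean ± 2.57 × their standard deviation / √6.

An interval wholly above zero supports greater accumulation of synovial cells on the SDF-1 gel, whether through attraction or better retention. A wide interval spanning zero leaves the question open.

If you later follow the explants' own chondrocytes over several weeks, revisit the surface issue. Results differ among laboratories, so check then whether counts rise with erosion in your tissue.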